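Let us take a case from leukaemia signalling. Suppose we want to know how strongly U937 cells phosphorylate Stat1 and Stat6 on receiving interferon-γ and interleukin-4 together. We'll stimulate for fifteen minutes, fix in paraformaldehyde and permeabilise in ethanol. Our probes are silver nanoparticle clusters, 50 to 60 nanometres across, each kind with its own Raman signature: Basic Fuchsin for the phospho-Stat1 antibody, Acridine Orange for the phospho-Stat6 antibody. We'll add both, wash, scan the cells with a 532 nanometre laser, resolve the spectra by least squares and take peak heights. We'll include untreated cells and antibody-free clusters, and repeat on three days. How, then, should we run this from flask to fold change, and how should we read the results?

The first consideration is whether the probes compete for space. As rough estimates, a cell occupies 1,000 cubic micrometres and a cluster 0.0001, so even 10,000 bound clusters fill only 0.1% of it. The antibodies recognise separate proteins, making substantial mutual obstruction unlikely. Ethanol extracts membrane lipids and exposes Stat phosphoepitopes. Clusters diffuse across a cell's width in seconds in water, so even hundredfold hindrance allows entry within an hour, although dense regions may be undersampled.

Spectral leakage is the other concern. Raman bands are roughly 10 to 20 wavenumbers wide, and these dyes have distinct patterns spanning hundreds, so least squares should separate them well. With comparable baseline brightness, 2% leakage from a tenfold response would turn a true fivefold response into about 5.1-fold. Serious distortion would require very unequal brightness or poor reference spectra, both evident in singly stained cells.

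The design should therefore work. Stimulate with roughly 20 ng/ml of each cytokine for fifteen minutes at 37 °C, fix immediately in about 1.5% paraformaldehyde, permeabilise in cold 70% ethanol, block, and stain with both titrated probes for about an hour. Wash and scan at constant settings, fitting single-probe references plus a baseline. For each dye, subtract the antibody-free signal and divide treated by untreated peak height within each day. Both targets should rise, probably severalfold, though near-background untreated values make ratios imprecise. Each ratio measures that Stat's relative response to combined stimulation, while raw heights cannot compare Stat1 with Stat6 because probe brightness and affinity differ.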